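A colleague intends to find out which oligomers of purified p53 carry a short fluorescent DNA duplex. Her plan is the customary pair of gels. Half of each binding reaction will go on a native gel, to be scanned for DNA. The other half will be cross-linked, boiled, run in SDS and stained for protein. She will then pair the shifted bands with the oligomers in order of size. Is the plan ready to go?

The weak step is pairing bands between gels. Native mobility reflects charge and shape as well as size, and cross-linked p53 forms higher oligomers without any DNA. The two ladders need not correspond.

She can read both signals from the SDS gel. It is tempting to assume there will be no bound probe to scan, given how poorly glutaraldehyde reacts with duplex DNA. In fact, under mild fixation and cold running conditions, short duplexes migrate with one, two and three p53 tetramers.

She should add 5 µl fresh 0.25% glutaraldehyde per 50 µl binding reaction and fix for 20 minutes at 25°C. Dropping the boil and holding time in SDS constant are sensible precautions. She should then run a 4–12% MOPS SDS gel at 4°C and 150 V for about 3.5 hours, scan its fluorescence, and stain it.

This procedure works, though it has not been tested side by side with conventional shifts. I recommend keeping the native gel as evidence of binding and assigning DNA to oligomers from the two images of the SDS gel.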